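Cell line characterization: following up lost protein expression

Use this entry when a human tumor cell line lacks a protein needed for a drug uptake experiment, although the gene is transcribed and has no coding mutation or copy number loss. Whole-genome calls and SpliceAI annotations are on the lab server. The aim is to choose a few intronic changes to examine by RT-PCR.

1. Start without a SpliceAI threshold, because branchpoint damage can score zero.
2. Intersect calls with experimental and predicted branchpoint maps, since either alone is incomplete. Retain substitutions and deletions covering the branchpoint or two preceding transcribed bases.
3. Prioritize whole-motif deletions and branchpoint or −2 changes, especially at sole branchpoints, which lack backups.
4. Flag acceptor dinucleotides created between branchpoint and natural acceptor, as even weak ones can interfere.
5. Test both sets alongside high scorers, since re-sorting by SpliceAI buries them. These rules come from inherited variants, so let the RNA decide.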